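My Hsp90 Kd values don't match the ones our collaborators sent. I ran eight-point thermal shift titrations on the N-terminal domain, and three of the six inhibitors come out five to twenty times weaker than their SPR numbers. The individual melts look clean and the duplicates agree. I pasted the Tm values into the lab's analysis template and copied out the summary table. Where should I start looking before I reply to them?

Start with the analysis template, particularly the temperature at which it reports Kd. Thermal shifts measure binding at Tm, whereas SPR usually runs at 25 °C. Exothermic binding weakens on heating, so a missing correction, or one default binding enthalpy for all six, could easily put only three out by this much. Enter each compound's ITC enthalpy where available.

Next, check that the template uses a thermodynamic model with ligand depletion and your actual protein concentration. A simple saturation fit makes nanomolar inhibitors look weak, so suspect this if the outliers are the three tightest by SPR. Make sure the unfolding enthalpy and heat capacity change belong to your construct, too.

Then plot Tm against log concentration. It should keep rising, and fitting a plateau makes binding look too weak. One starting well above one equivalent suggests poor solubility, so drop those points. With picomolar binders, Tm can flatten right at one equivalent, possibly through slow dissociation. In that case, anchor the fit on the ligand-free Tm and first saturated point, adding doses between 0.5 and 2 equivalents if needed. This is unvalidated for Hsp90, so treat that Kd as provisional. If the curves look normal, check the three stocks or remake them from powder, since a weak stock gives perfectly good duplicates.

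Ask your collaborators for their isoform, construct, buffer, temperature and sensorgrams, as very slow off-rates are hard to measure. For now, tell them that three agree and you're checking the model assumptions for the rest. If the gap survives, run ITC at 25 °C on one outlier and one matching compound, using about 10 µM protein and 100 µM inhibitor. You'll get the enthalpy even if binding is too tight to fit.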